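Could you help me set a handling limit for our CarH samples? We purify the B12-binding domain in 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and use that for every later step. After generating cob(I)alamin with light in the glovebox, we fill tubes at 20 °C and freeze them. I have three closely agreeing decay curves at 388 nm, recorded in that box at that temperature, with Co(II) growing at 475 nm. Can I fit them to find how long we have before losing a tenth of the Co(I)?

Your protein is in phosphate from purification to freezing, and your curves were recorded under the very conditions you will use. That settles the concern I would otherwise raise. Tris speeds the anaerobic conversion of CarH-bound Co(I) to Co(II), so people who keep it from purification get needlessly short working times. Anyone claiming a lifetime for the protein itself also needs to compare buffers. You have no Tris to carry over, and you are asking only about your own procedure, so go ahead with the data you have.

Fit each trace to A(t) = A∞ + ΔA·exp(−kt), and check that the residuals show no trend. Make sure the 475 nm rise gives a similar rate. The time to lose a tenth is −ln(0.9)/k, or about 0.105/k, which is roughly 15% of the half-life.

Use the largest of your three rate constants, count from the start of illumination, and leave some margin for freezing. Write the limit into your protocol together with the buffer composition, pH and temperature, and measure it again if any of those change.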